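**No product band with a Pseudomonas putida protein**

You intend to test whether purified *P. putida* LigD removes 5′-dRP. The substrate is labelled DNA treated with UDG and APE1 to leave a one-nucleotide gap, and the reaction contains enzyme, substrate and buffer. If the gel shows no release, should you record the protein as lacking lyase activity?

**Possible cause:** The enzyme may need to fill the gap. *Bacillus subtilis* LigD shows no detectable release on this kind of substrate without filling, although its lyase chemistry needs no metal or nucleotide. That dependence is not established for other LigDs.

**Action:** Run Mn²⁺-containing reactions with and without the templated dNTP, starting at 10 µM and adjusting. Count sealed and unsealed dRP-free products against a no-LigD lane. If nucleotide gives much more release, the original assay under-reports your protein, so adopt the supplemented reaction.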